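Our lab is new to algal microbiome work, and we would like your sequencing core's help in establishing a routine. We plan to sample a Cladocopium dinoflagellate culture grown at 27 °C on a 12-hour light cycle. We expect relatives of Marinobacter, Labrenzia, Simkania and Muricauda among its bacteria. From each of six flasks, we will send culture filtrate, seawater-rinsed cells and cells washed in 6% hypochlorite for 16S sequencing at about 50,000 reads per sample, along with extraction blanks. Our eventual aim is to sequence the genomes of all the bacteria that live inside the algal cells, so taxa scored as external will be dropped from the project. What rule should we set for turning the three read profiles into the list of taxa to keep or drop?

The tempting rule is to keep taxa enriched after hypochlorite and drop those prominent in the filtrate. Because dropping is permanent and you want every resident, it matters how a true resident could fail that test.

It could live both inside and outside. Simkania relatives are obligately intracellular but have an extracellular transmission stage, so they could be abundant in your filtrate. Marinobacter, Labrenzia and Muricauda can grow freely, but that doesn't exclude an internal subpopulation. Reads are also proportions, so a resident can appear depleted after washing simply because another dominates. Neither filtrate abundance nor lack of enrichment justifies dropping anything.

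Would absence after bleaching suffice? Depth is a minor concern, since a taxon at 0.1% should yield 50,000 × 0.001 = 50 reads, provided most reads are bacterial. Your blanks address reagent contamination. However, 6% hypochlorite might penetrate the algae and destroy internal DNA, and nothing in your design rules that out. Conversely, some surface DNA might survive, although that error only costs you an extra genome.

I would therefore use the profiles to keep taxa generously. Keep every sequence variant detected clearly above the blanks in bleached cells from any flask, regardless of its filtrate abundance, and give priority to those recurring across flasks. Keep those found in rinsed but not bleached cells as unresolved, and keep any Simkania relative wherever it appears. Drop only the remaining taxa that occur in filtrate but are at blank levels in both cell fractions from all six flasks.

As a precaution, before discarding an unresolved taxon or calling any taxon intracellular, locate it in unbleached cells by specific fluorescence in situ hybridization and confocal imaging.

I expect this rule to remove rather few taxa. I am fairly confident that your Simkania relative will prove internal, but the reads alone are unlikely to settle the other three.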